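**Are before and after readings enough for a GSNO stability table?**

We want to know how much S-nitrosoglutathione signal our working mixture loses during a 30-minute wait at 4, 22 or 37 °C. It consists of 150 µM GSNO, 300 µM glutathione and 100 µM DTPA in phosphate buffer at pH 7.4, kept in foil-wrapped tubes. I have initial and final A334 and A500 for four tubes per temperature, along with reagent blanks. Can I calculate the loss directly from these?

**Top answer**

Yes, use your two readings and report the percentage drop at each temperature.

The case where this goes badly wrong is GSNO with a thiol and selenite, particularly from about 10 µM selenite upward. There the signal can fall and then recover as secondary products accumulate, and correcting at 500 nm does not get rid of them. A late reading then overstates the remaining GSNO, so you need repeated spectra and the minimum of the trace. Your recipe has a thiol but no selenite, which leaves no source for that background.

Here is the calculation.

1. Subtract A500 from A334 for each measurement, including the blanks. This takes care of small, uniform shifts between readings.
2. Take away the corresponding reagent blank to obtain A_initial and A_final for each tube.
3. Make sure the initial value is sensible. In a 1 cm cell, 150 µM GSNO should give roughly 0.135.
4. Work out percent loss as 100 × (1 − A_final/A_initial). Pair each tube with its own initial reading so that pipetting differences do not count as decay.
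5. Average the four percentages at each temperature and give their standard deviation.
6. Compare those losses with what your downstream experiment can tolerate, and choose a holding temperature accordingly.

Expect fairly small changes. DTPA binds the trace metals that accelerate breakdown, and the foil prevents light from driving it. At your concentration, an absorbance difference of 0.001 is already close to 1%, so avoid interpreting differences smaller than the scatter between tubes. If a change falls within that scatter, describe it as no detectable loss.

In the table caption, state the composition, the protection from light and the 30-minute interval. Your numbers apply to that wait, so measure again if you later need to hold the mixture for several hours.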